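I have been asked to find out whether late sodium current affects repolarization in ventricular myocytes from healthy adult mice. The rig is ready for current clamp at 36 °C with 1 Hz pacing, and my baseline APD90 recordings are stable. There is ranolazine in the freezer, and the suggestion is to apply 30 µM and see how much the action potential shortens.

I should actually expect APD90 to lengthen. Ranolazine at 30 µM inhibits late sodium current but prolongs the mouse action potential, presumably through other currents, even though IKr is negligible. That response cannot tell me that late current is unimportant.

I will apply the more selective eleclazine at 10 µM and calculate 100 × (drug APD90 − baseline APD90)/baseline APD90 for each cell. I expect shortening even in healthy cells, which would suggest that basal late current delays repolarization. The evidence is thin, so I will begin with pilot recordings and time-matched vehicle controls.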